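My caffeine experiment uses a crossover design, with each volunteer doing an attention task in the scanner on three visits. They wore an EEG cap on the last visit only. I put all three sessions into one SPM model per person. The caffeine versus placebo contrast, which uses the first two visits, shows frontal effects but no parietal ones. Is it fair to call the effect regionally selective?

The third visit could have erased parietal cortex from your comparison. EEG gear can lower image intensity locally, and SPM requires a voxel to exceed 80% of the global mean in every modelled volume, including sessions your contrast ignores.

Check everyone's mask, and the group's, against the anatomy, and compare mean images visit by visit. If gaps match darkening on the EEG day, model the first two visits separately and repeat the group analysis. Once parietal coverage is confirmed, test selectivity by comparing the regions directly.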